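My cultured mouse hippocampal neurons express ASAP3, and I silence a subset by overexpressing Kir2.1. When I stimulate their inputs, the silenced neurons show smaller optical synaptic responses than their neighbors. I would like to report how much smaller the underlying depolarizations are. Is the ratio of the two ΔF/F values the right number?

Best answer: That ratio may mix real shunting with reduced sensor sensitivity. Overexpressed Kir2.1 can cut ASAP3's signal roughly in half for an identical voltage step and shift its working range positive. The suppression requires no potassium flow.

The evidence comes from cell lines, so check your neurons. Image both groups under voltage clamp across −120 to +80 mV, as far as they tolerate, then convert signals using each group's own curve and resting potential. Use neurons with your experimental Kir2.1 level, since more channel means more suppression. Confirm key synaptic amplitudes electrically.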